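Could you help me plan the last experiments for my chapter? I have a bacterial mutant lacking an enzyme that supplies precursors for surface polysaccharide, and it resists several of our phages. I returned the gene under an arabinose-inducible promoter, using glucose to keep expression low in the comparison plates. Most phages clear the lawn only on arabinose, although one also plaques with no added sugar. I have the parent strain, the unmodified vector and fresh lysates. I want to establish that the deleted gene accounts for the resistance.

Put the empty vector into the mutant and test it with exactly the same arabinose concentration. The sugar may restore infection on its own, and your present comparison cannot separate that from gene expression. The parent, even with empty vector, has no defect for arabinose to suppress.

1. Prepare lawns of the parent, empty-vector mutant and complemented mutant side by side. Use no added sugar, arabinose and your glucose condition. Glucose needs its own controls because it can alter a mutant's susceptibility too.
2. Spot tenfold dilutions of every phage. Even phages that use the same polymer can respond differently.
3. Count plaques and calculate efficiency of plating: titer on the test strain divided by titer on the parent on the same medium.
4. Read the empty-vector mutant on arabinose first. If it remains resistant and the complemented mutant is sensitive, credit the gene. If it recovers partly, credit only the further gain. If both are equally sensitive, the test is uninformative, so repeat it with a native promoter or non-sugar inducer.
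5. Examine the phage that plaques without added sugar. Promoters leak, so this supports complementation provided the empty-vector mutant resists it on that medium.
6. Test the plasmid-free mutant with galactose and a few other sugars. Any rescue means that resistance depends on the medium, without making the deletion irrelevant.

Keep the control even if you can draw no route from arabinose to the missing precursor, because rescue can occur without one being known. A polysaccharide assay showing no recovery is no safeguard either, since very little receptor may allow plaques.

The evidence for this effect comes from qualitative assays in one strain background, and it does not affect every mutant. Until your plates settle it, write that susceptibility returned in the plasmid-carrying mutant with arabinose and that an effect of arabinose itself has not been excluded.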